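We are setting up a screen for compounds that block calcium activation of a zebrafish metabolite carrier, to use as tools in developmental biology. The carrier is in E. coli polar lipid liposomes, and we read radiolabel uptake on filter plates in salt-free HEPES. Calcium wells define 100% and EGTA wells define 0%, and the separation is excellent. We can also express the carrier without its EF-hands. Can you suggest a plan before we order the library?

Hold the order until you know what that separation measures. Your lipid extract is negatively charged, and with neither salt nor divalent cations it may not support transport at all. Calcium could be repairing the assay, in which case you would be screening against activation that does not exist.

Prepare both constructs in liposomes formed with 5 mM EGTA and around 3 mM MgCl₂. Supply 1.5 mM free Mg²⁺ in every well and wash, calculating what EGTA binds under your conditions. For the high wells, add about 6 mM CaCl₂ to leave 1 mM free, lower total magnesium to about 1.5 mM, and restore the pH. If your substrate is a magnesium complex, this substitution is not inert. In that case try monovalent salt and validate it with the truncated carrier.

Compare initial rates per incorporated protein, adding a folded calcium-site mutant. Proceed if the full-length carrier keeps its response and both controls lack one. Since the precedent is a single carrier, yours may well pass. If it does, use the magnesium-containing EGTA wells as your new baseline.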